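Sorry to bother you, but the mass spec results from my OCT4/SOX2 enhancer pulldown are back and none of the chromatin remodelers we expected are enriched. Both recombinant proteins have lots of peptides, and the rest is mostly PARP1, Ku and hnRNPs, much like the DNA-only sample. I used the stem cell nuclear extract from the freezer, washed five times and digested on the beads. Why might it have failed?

My best bet is that the remodelers were lost during the five washes, while abundant DNA and RNA binders dominated what remained. Plenty of OCT4 and SOX2 peptides means your bait reached the beads and digestion worked. PARP1, Ku and hnRNPs are the usual background in these experiments.

I would consider these causes, in order:

1. The washes were too harsh or slow for weak interactions. Try three quick, cold washes with 100 mM KCl and 0.05% NP-40, removing detergent with brief rinses before digestion. Check the binding salt too, since undialyzed extract can contain around 400 mM.

2. The extract contains little intact remodeler. These complexes can stay in the chromatin pellet or deteriorate with repeated thawing. If so, make fresh extract with 420 mM salt and protease inhibitors, dialyze to 100 to 150 mM, and spin before use. Start with 0.5 to 1 mg per pulldown.

3. Background is hiding a weak signal. Ku and PARP1 bind DNA ends, so add competitor, starting around 10 µg of poly(dI-dC) per mg of extract, and preclear with beads carrying unrelated DNA.

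4. The bait is in excess or bound nonspecifically. Wash off free protein before adding extract, and check that binding drops on a motif-mutant template. More bait can sometimes recover less partner even after that wash and before the sites are full. To check, run twofold steps from about 0.125 to 4 molecules of each factor per site through the complete pulldown, and use the lowest amount giving near-maximal recovery of a known partner such as BRG1.

Before paying for more mass spec, do one small pulldown and blot the input, unbound fraction, first wash and beads for BRG1 and SOX2, comparing your current washes with the gentler ones. Little BRG1 in the input points to the extract, while recovery only with gentle washing points to the washes. If BRG1 is already enriched over DNA alone, the problem is MS depth, so ask the facility about DIA and submit triplicates.

If recruitment remains undetectable, try a nucleosomal template or crosslinked ChIP-MS from cells, because stable remodeler binding often depends on chromatin contacts.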